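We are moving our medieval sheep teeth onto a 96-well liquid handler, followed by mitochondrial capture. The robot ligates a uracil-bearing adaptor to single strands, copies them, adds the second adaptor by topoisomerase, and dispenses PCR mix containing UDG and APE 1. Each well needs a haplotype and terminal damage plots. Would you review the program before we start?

Remove both enzymes from the mix, and reorder the adaptor, HPLC-purified and 5′-phosphorylated, with an abasic dSpacer replacing its uracil. Your program digests damaged sheep strands before fill-in has completed their copies. That can erase 3′ C-to-T while 5′ damage, yield and mapping appear healthy, and capture cannot restore it.

Support for this is still slim, so pilot one column and check for C-to-T at each end. Include a blank and serial dilutions, because the spacer lets more dimers through than digestion does in wells with very little DNA.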